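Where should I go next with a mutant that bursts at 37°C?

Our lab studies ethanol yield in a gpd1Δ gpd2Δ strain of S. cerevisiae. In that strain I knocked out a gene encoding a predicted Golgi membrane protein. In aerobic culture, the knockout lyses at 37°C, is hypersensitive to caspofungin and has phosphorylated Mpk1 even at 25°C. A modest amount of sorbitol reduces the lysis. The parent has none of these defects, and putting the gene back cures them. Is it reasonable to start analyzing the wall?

Best answer: Yes, go ahead. These phenotypes can mislead when a mutant accumulates glycerol, because the resulting turgor stresses even a fortified wall. Your strain lacks both GPD1 and GPD2, however, so glycerol synthesis is already blocked. The defects arose without it, which leaves a faulty wall as the sensible working explanation.

Grow the knockout, its parent and the complemented strain to log phase at 25°C, and sample them again after a short shift to 37°C, before much lysis occurs. Isolate the walls and measure glucan, mannan and chitin relative to cell dry weight in independent cultures. Since you suspect a Golgi protein, confirm its location and check the gel mobility of a secreted glycoprotein such as invertase. Faster migration would suggest defective mannan addition.

Make every comparison against the gpd1Δ gpd2Δ parent, and keep the sorbitol modest, because that background is osmosensitive. If chitin is elevated, remember that this is a common compensatory response and need not identify the step your protein performs.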